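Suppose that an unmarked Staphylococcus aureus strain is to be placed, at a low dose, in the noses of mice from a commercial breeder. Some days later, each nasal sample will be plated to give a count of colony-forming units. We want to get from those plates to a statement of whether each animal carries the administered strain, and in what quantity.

A plate count adds together every strain that grows on the medium. Write the total as T = A + B, where A is the administered strain and B is all other S. aureus. Reading T as A assumes that B is zero, yet purchased mice can yield another strain with no detectable inoculum. A resident blocking the newcomer is the likely reason, but the argument below holds whatever the source of B.

First, we need a test that separates A from B. A species test cannot, and multilocus sequence typing, which reads seven conserved genes, can give both the same type. We therefore sequence the more variable spa repeat region, using verified stock and a saved inoculum sample as references.

Second, we need enough colonies. Assume that picks are random and independent and that the strains plate equally well. A strain at frequency f is then missed by one pick with probability 1 − f, and by n picks with probability (1 − f)^n. Requiring a miss rate below 5% for f = 0.2 gives n ≥ ln(0.05)/ln(0.8), or 14 colonies per mouse after rounding up. Rarer strains may go unseen.

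Third, if k of those colonies match, k/14 estimates A/T. Hence A is approximately T × k/14. When k is zero, the inoculum is undetected, however large T may be.

Fourth, that estimate assumes that no other strain shares our spa type. To check, take nasal and fecal cultures from each shipment before dosing and type the isolates. Try excluding or separately housing carrier cages. Screening can miss carriage, so also type isolates from separately caged, sham-inoculated mice of that shipment. Where the type is shared or baseline status is unknown, determine k by whole-genome comparison or a unique marker.

We therefore attribute carriage to our strain only when it is recovered from the mouse and absent from baseline cultures and controls, and we report T × k/14 as its burden.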